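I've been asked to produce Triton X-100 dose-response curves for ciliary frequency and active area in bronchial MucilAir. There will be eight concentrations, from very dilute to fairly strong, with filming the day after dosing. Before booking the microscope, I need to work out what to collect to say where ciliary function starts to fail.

My upper doses might kill, and Triton can raise beat frequency at a dose that leaves almost nothing alive. Requiring enough active area won't reliably catch that. I need survival data from the very inserts I film.

I'll save medium for lactate dehydrogenase beforehand, run resazurin afterward and normalize to vehicle. Before fitting, I'll plot both video readouts against viability and watch the active-looking, low-viability recordings. Debris, drift and floating cells get excluded, while attached beating cilia get reported as survivors in damaged tissue. I'll book the plate reader along with the microscope.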